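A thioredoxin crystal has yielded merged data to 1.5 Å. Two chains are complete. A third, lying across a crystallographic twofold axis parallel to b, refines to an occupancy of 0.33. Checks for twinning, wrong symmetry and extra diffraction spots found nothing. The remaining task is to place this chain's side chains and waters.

Ordinarily you would lower the contour, but that leaves both symmetry-related orientations superimposed. Diffraction averages three equally likely states: one orientation, its mate and a vacancy. Three consecutive cells holding one state each give the same average. Therefore triple a, if packing and symmetry permit, reindex as (3h, k, l), and include the chain once at full occupancy. Separation requires the unmeasured reflections, so give them free-R flags too, and REFMAC5 supplies calculated, model-biased terms. Rebuild, keeping translated ordered chains identical, then collapse to the true cell and deposit at occupancy 0.33.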